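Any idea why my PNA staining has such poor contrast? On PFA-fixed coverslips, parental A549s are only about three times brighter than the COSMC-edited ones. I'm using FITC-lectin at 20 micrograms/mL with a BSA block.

My best bet is that sialic acid is masking the T antigen on your parental cells. PNA binds unsialylated Core 1, and much of the Core 1 on A549s is capped. If you aren't already desialylating, treat the fixed coverslips with a broad-specificity neuraminidase, such as the Arthrobacter enzyme, at about 50 to 100 mU/mL for an hour at 37 °C in its recommended buffer. The parentals should brighten substantially while true knockouts stay dim.

Next likeliest is background, since 20 micrograms/mL is on the high side. Try 2, 5 and 10 micrograms/mL for 30 to 60 minutes in buffer containing calcium and magnesium, followed by three good washes. Ordinary BSA can carry glycoproteins, so use a carbohydrate-free blocker if you have one. Quench the PFA with 50 mM ammonium chloride for ten minutes, skip permeabilisation, and subtract the unstained signal before calculating your ratio, because green autofluorescence can compress it considerably.

The third possibility is incomplete editing, particularly if this is a pool. That looks like bright cells or patches among negative neighbours, and the fix is to sort or clone the Tn-positive cells.

You can distinguish all three in one run. Stain both lines with and without neuraminidase, and include unstained coverslips and a control with PNA preincubated and applied in 200 mM galactose. Signal that survives galactose is nonspecific binding or autofluorescence, whereas knockout cells that brighten strongly after neuraminidase probably still make Core 1. Add VVA on a spare pair, which should light up essentially every knockout cell and few parentals. Set the exposure on the treated parentals and keep it fixed.

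If contrast is still poor, switch to a far-red PNA conjugate or run live, neuraminidase-treated cells by flow, which avoids fixation background and makes a mixed population obvious. Faint, uniform staining in a complete knockout may be real Core 1, since the homologue COSMC2 appears to act as a weak backup chaperone in some human lines. If that remnant matters, check whether it disappears in a C1GALT1 knockout, which lacks the synthase itself.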